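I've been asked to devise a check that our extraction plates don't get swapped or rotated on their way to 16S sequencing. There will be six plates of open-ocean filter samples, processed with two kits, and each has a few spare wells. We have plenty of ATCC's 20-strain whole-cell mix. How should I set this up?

The easy choice is a mock well on each plate. That means relying on one product across different methods, and a product can have distortions all its own. This one may come back as over 30% *Bacillus* when the label implies 6%, and no one knows why. If I were ranking the two kits, I'd need an independent mock.

But the excess can only mislead me if my decision depends on proportions, and I'm only asking where the control turns up. A mixture containing *Bacillus*, *Staphylococcus*, *Streptococcus* and *Deinococcus* looks nothing like ocean plankton, whether *Bacillus* makes up a twentieth of it or a third.

One mock is enough, then. I'll give it a different well on each plate, choosing positions so that no half-turn lands on another plate's marker, and check those positions against the plate maps when the reads arrive.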